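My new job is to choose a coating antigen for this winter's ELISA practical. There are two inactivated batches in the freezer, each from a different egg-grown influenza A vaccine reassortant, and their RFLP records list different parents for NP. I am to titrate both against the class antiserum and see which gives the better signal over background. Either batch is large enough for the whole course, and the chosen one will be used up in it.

The different NP entries catch my eye, so what am I going to claim? If I wanted to say that NP origin causes a difference in signal, those records wouldn't support it. Reassortants like these almost always have amino acid changes, and now and then sequencing reveals both parental versions of a segment. I would have to sequence the tested stocks and see the signal follow NP through verified clones.

But I am only choosing between two batches, and the students will use the very material I test. Any variant or second population is already in the tube and will contribute to their wells just as it does to mine. Knowing about it wouldn't alter which batch works better.

An ordinary checkerboard titration will do. I'll put serial dilutions of both antigens on the same plates, run the class antiserum and a negative serum in duplicate, and include uncoated wells. Then I'll record the result under the batch numbers and aliquot whichever gives the better signal over background.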